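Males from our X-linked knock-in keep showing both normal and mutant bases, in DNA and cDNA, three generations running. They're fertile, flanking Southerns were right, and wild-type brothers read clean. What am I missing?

Your males probably carry a second, transcribed copy of the sequence, since a clean replacement on their single X should leave no normal base. Three generations rules out founder mosaicism, and XXY males would be sterile.

I would consider these, in order:

- Targeting duplicated the region, leaving one mutant and one normal copy linked on the X. Flanking Southerns report only local structure, so a duplication extending beyond the restriction sites still gives the expected fragments. If your blots distinguish the alleles, look for a normal band beside the targeted one in a mutant male, since in ordinary heterozygous females the other X masks it. It won't readily breed out, so you would need an independent clone or founder, or to edit the remaining copy.
- A paralog, expressed pseudogene or existing segmental duplication is being co-amplified, and your knock-in may be perfectly good. Clean wild-type brothers don't exclude this, because two copies that match across the read look like one until you mutate one of them. Search both amplicons against the genome, including the Y, and move the primers to unique sequence. An intronless retrocopy is avoided with intronic primers, while the cDNA assay needs a distinguishing stretch, often in a UTR.
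- The gene is pseudoautosomal or has a close Y homolog, so males naturally have two copies. Its map position will tell you quickly. A Y homolog needs X-specific primers, whereas a pseudoautosomal gene needs breeding to homozygosity.

Do the database search first, since it takes minutes. The most useful experiment is then ddPCR for the sequence around the mutation in mutant males, wild-type brothers and a wild-type female, against an autosomal reference. One copy in brothers and two in mutants means a duplication came with the targeted allele. Two or more in both means the extra copy was already there, and the female helps place it: expect four for an X duplication, four against the males' three for an autosomal copy, and two for an X and Y pair.

If that shows a gain or is ambiguous, sequence a mutant male's genome, since a duplication can outrun targeted long reads. Doubled depth and junction reads give its extent and orientation, and show whether other genes are duplicated. Include a no-RT control when you repeat the cDNA, and hold off interpreting phenotypes until you know whether the normal transcript makes functional protein. Total protein can look normal, so distinguish the two forms with a mutation-specific antibody or targeted mass spectrometry.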